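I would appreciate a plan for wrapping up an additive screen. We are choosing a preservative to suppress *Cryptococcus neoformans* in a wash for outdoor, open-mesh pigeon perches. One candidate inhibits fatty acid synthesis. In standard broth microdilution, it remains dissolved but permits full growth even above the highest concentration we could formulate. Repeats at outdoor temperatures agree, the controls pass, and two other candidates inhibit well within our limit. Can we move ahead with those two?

Yes, you can. Standard testing can undersell a fatty acid synthesis inhibitor when the goal is to treat cryptococcal infection, because tissue contains about 5% CO2 and the yeast can be more susceptible under that gas. Your product will sit on open perches outdoors, in essentially the same air as your plates. Activity that appeared only at tissue CO2 levels would be of no use there, so a second atmosphere would not change your choice.

1. Read each minimum inhibitory concentration in the usual way, as the lowest concentration that prevents visible growth.
2. Enter the unsuccessful candidate as greater than the top concentration tested, state that incubation was in air, and set it aside for this application.
3. Rank the remaining two by how far their inhibitory concentrations fall below your formulation limit.
4. Evaluate them in the finished wash on actual perch material, with realistic soiling and contact times, since inhibition in broth does not establish performance on a surface.
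5. Confirm safety for birds and handlers before making the final selection.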